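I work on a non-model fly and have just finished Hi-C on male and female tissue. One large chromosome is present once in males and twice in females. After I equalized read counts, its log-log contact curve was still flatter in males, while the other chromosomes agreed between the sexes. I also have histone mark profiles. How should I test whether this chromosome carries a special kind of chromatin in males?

First confirm that homologs pair somatically in your species, for example by DNA FISH. If they do, flattening can occur without special chromatin. A chromosome without its partner seems to bend more readily and reach distant sites more often, and equal read counts leave that effect intact.

Build a pairing-only baseline. Represent the chromosome as a self-avoiding, semiflexible chain of 10 kb beads, labelled from your histone marks. Run two copies side by side, tethered at roughly all active, three quarters of Polycomb and half of the remaining beads. Then run them afresh, separated and untethered, with identical labels and energies. Simply deleting inter-copy contacts from the first run would steepen the curve and mislead you.

Collect contacts within 160 nm from a few hundred trajectories. Fit simulated and measured log-log slopes over the same linear range, initially 50–375 kb, and compare the shifts.

This baseline comes from a single model, so check it against regions that are inactive in both sexes. Flattening there fits lost pairing, while additional flattening in active regions suggests that activity contributes.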